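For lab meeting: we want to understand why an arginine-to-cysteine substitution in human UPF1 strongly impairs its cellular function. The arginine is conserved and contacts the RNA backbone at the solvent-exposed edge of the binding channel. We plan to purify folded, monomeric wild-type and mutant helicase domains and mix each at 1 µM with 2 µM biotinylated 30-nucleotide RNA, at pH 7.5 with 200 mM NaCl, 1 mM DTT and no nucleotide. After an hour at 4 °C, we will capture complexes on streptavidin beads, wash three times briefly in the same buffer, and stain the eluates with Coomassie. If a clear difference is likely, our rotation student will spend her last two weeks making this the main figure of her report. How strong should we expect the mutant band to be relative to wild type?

Does a severe cellular defect imply a faint band? Not necessarily. UPF1 must couple ATP hydrolysis to movement along RNA and then release it, and a conserved arginine could matter for those steps while contributing little to nucleotide-free binding.

How much affinity would I expect it to cost? UPF1 grips RNA tightly without nucleotide, using many backbone contacts. Losing one at a solvent-exposed edge, partly screened by 200 mM salt, would plausibly weaken binding a few fold, perhaps tenfold.

Would this mixture reveal that? With 2 µM RNA and 1 µM protein, at least 1 µM RNA stays free. Taking an illustrative wild-type dissociation constant of 0.02 µM, the bound fraction is at least 1/(1 + 0.02) = 98%. A tenfold weaker mutant still gives at least 1/(1 + 0.2) = 83%. I would struggle to distinguish those by Coomassie.

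Could the washes expose a difference? They could if the mutant dissociates much faster, and this is my main uncertainty. But they are brief, add no salt or competitor, and leave densely packed RNA on the beads, which favours rebinding. The cold incubation could also conceal a defect that matters at 37 °C.

Might something else weaken the band? The proteins will be folded and monomeric, and 1 mM DTT should keep the new cysteine reduced for a cold hour. A terminal biotin is unlikely to obstruct binding, since 30 nucleotides comfortably exceeds the footprint of roughly ten.

So what do I predict? I expect a mutant band about as strong as wild type, with roughly 80% confidence that there will be no convincing difference, though some labs see a band hold up after losing one backbone contact and others do not. That outcome would not establish equal affinity, so I would not make this her main figure. I would spend her two weeks comparing ATPase activity across an RNA titration, which has a better chance of revealing a defect in coupling RNA binding to catalysis.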